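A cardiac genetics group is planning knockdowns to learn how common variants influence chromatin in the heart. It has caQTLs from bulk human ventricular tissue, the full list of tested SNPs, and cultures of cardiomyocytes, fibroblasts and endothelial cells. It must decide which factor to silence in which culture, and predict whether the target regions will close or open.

A motif change affects accessibility only where its factor acts, yet bulk peaks combine all cell types.

Suppose a fraction f of caQTLs lies in fibroblast regions. There, a fibroblast motif is altered at rate p, against a chance rate b among controls and other caQTLs. The pooled rate is fp + (1 − f)b, so the excess is f(p − b). When f is small, the signal nearly vanishes. Testing inside fibroblast regions restores p − b.

In practice, those regions also carry more fibroblast motifs, raising their chance rate. Controls must therefore be non-associated SNPs from the same regions. Only region membership is needed, so an independent adult ventricular single-cell ATAC atlas suffices.

For each cell type and motif, calculate delta = score(more open allele) − score(less open allele). Threshold its magnitude, trying values around 2, and compare caQTLs with controls by Fisher's exact test, correcting across all combinations.

Each hit nominates a culture and a motif family, from which to pick an expressed member. A positive delta sum over that set's caQTLs suggests an opener, predicting closure on knockdown, while a negative sum suggests the reverse. These remain hypotheses until the knockdowns test them.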